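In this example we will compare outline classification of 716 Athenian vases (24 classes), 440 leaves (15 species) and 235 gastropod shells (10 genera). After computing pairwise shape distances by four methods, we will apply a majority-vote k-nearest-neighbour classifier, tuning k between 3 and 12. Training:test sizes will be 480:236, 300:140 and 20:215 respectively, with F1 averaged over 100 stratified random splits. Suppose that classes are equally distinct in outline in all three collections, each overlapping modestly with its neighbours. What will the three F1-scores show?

My first thought is that 480 training vases might have an advantage over 300 leaves, but a nearest-neighbour classifier depends mainly on examples per class. The vases have 480/24, or 20 on average, and the leaves have 300/15, also 20. The larger vase total therefore gives no real advantage. Having more classes, or uneven class sizes, could lower the vase score somewhat, although the effect should be modest if overlap is mainly between neighbours.

The shells are different, with 20/10, or just two training examples per genus. When I set that against k, even the smallest value, 3, forces at least one neighbour to come from a wrong genus. A clear win requires both correct examples to be among the nearest three, so a modest overlap easily produces a tie or a loss. At k of 4 or 5, a neighbouring genus can match the correct one's maximum of two votes. By 12, several genera will have two votes each, and the result depends largely on tie-breaking. Tuning will probably favour 3, but cannot remove the handicap, and two specimens also represent a genus's variation poorly. Averaging 100 splits only measures that disadvantage more precisely.

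I therefore expect broadly similar, fairly high F1-scores for vases and leaves, and a clearly lower score for shells, probably under all four distance methods, even though the classes are equally distinct. That gap would reflect the split and the voting rule, and would not show that shell outlines are less informative. I would use about two-thirds of the shells for training, roughly 157:78, giving about 16 per genus, and ideally subsample all three collections to the same number per class. If two examples per genus is a deliberate test, I would use k = 1 and restrict the vases and leaves in the same way.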